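A cleanup changes the makeup of a sample whenever some components follow the waste more readily than others.

Chemists remove protein from serum with acetonitrile before measuring small molecules. Unless the serum is acidified first, many signals are weaker and less steady, probably because molecules riding on proteins go out with the pellet.

Microbiologists recover less of certain staphylococcal surface peptides from broken cells than from a wash of intact ones. The peptides possibly cling to released proteins or lipids and leave when the extract is cleared. In both cases, an apparently complete extract holds only a selection.

**Exercise**

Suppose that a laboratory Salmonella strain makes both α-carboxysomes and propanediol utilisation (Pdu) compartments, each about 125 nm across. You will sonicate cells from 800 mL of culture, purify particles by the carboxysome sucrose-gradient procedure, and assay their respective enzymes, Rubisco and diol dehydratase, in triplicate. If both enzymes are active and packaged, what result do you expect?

**Solution**

Two populations are being judged from what one procedure keeps. Anything that behaves differently during extraction or spinning can be left behind, and equal diameter doesn't guarantee equal behaviour.

The gradient fraction corresponds to the cleared extracts, and the Pdu compartments to the missing molecules, although nobody knows why they go missing. Analogy can't give the size of the loss, but for this pair in Salmonella, expect Rubisco with no detectable dehydratase. You might wrongly call the dehydratase unpackaged.

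Each compartment's standard purification recovers its own activity and misses the other's, even though the shells share proteins. No additive is known to rescue both, so divide the culture into two 400 mL portions before lysis. Take one through the unchanged carboxysome procedure, ending with 10–50% sucrose at 105,000 × g for 30 minutes. Take the other through the unchanged Pdu procedure, lysing with B-PER II and lysozyme, clarifying, and pelleting at 20,000 × g for 20 minutes. Assay both enzymes in both preparations.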